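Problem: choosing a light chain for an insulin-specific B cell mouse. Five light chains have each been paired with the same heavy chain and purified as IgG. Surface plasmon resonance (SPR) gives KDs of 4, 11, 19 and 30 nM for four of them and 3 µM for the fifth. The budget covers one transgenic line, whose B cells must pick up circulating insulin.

All five KDs describe soluble IgG, but the mouse will use a membrane receptor. Clones a few fold apart can change order on cells, even with monomeric antigen and equal receptor numbers. SPR only justifies setting aside the micromolar clone.

1. Transduce the four remaining light chains and a nonbinding control into IL-7-cultured marrow from RAG-deficient mice carrying the heavy chain.
2. Stain surface immunoglobulin with a Fab, and apply one narrow gate throughout.
3. Titrate singly biotinylated insulin, including mouse insulin, from 0.1 nM to 10 µM. Expect self-association at micromolar doses.
4. Repeat with unlabeled insulin, using quick, identically timed washes and a noncompeting detection antibody. Occupancy is the background-subtracted signal divided by its saturating value.
5. Chase labeled insulin with excess unlabeled insulin, fit an exponential decay above background, and calculate half-life as 0.693/koff.

Choose the highest occupancy near physiological concentration, supported by half-life, even if SPR disagrees. Evidence for reversals is limited and their cause is unknown, so your cells may also confirm the original order.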